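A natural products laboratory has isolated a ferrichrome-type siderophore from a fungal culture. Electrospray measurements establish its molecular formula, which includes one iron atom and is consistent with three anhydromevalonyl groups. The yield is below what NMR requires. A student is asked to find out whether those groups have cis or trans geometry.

Such data arise because siderophores are commonly purified as their stable, colored iron complexes, which pass intact into the mass spectrometer.

Question 1. Which ion should the student fragment, and why?

Answer. She needs the protonated iron-free ligand, because the isomers fragment similarly while they hold the metal. She treats a portion with excess 8-hydroxyquinoline (60 °C, 30 minutes), extracts it five times with chloroform, and desalts the aqueous phase on C18. An ion lighter by 52.91 Da confirms success.

Question 2. How does its fragmentation reveal the geometry?

Answer. At roughly 35% normalized collision energy, a trans ligand gives many fragments, including a strong one that lacks an internal hydroxyornithine (130.074 Da) yet carries all three acyl groups. A cis ligand gives few, mostly by losing one, two or three acyl groups of 112.052 Da.

Question 3. Would a small loss of nominal mass 130 establish trans?

Answer. It would not, since cis can lose an acyl group plus water, totaling 130.063 Da. She should check the exact difference and the overall pattern. The rule rests on few compounds, so a borderline spectrum calls for authentic standards.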